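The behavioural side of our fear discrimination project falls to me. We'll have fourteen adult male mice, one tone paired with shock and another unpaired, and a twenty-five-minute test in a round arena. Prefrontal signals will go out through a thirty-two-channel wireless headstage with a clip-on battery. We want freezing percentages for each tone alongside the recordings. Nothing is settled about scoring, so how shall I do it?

Whether I choose pixels, pose tracking or a stopwatch, I'll be assuming that a subject wearing the recorder still looks different when afraid and when idle. An attachment that alters posture can remove that distinction, and methods that agree with each other may then just be sharing a blind spot.

In our arena, that would mean a mouse sitting nose down or head cocked, with the headstage supported by the floor or wall. Weight is the probable reason, though there's little evidence and no known safe limit. If I count those spells, rest during the unpaired tone could look like poor discrimination. If I omit them, I lose true freezing. Full-grown males aren't exempt, and scoring by eye won't rescue the data.

My first task is therefore to learn whether freezing can be scored. I'll add a side camera and compare habituated, unconditioned mice with and without the assembly over twenty-five minutes, for locomotion, immobility and propping. If the device changes these, I'll reduce or support the load and try again.

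Once posture is normal, I'll calibrate a motion threshold, and after conditioning confirm that immobility is low at baseline and rises with the paired tone. I'll report ambiguous time separately and analyse it both ways. If it stays common, I'll report freezing only from a separate, unequipped cohort on the same protocol.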